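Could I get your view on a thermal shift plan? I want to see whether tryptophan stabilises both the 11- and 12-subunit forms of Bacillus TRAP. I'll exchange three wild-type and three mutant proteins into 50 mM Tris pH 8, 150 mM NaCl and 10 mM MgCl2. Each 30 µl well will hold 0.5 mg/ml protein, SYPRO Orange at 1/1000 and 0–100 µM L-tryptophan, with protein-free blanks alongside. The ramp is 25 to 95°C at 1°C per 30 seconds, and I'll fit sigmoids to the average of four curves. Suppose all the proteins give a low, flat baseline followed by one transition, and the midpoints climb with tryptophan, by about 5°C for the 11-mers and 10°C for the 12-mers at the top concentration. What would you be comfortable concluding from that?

The dye method works best on soluble globular proteins that hide their hydrophobic surfaces when folded and unfold within the ramp. TRAP could have strained both assumptions, since it is a very heat-stable ring with many ligand pockets. However, your low baselines and single, ligand-responsive transitions suggest that these proteins suit the assay.

I did consider whether SYPRO Orange might occupy the tryptophan pockets and move the midpoints itself. Substantial binding in a hydrophobic pocket should give fluorescence before melting, which you don't see, and a snug, buried indole site is a poor fit for this much longer dye. The dye concentration is also constant across the titration. Weak competition would tend to shrink the tryptophan shift, and is very unlikely to create a dose-dependent rise of 5–10°C.

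The usual quantitative analysis also assumes excess ligand and simple, reversible unfolding, and TRAP fits that less well. At roughly 8 kDa per subunit, you have about 60 µM sites against at most 100 µM tryptophan, so binding will deplete the free ligand and the dose response will partly reflect site filling. Shift size also depends on unfolding enthalpy, cooperativity and how the ring comes apart. These effects are large enough to spoil a Kd estimate or an affinity ranking, but they don't change the direction of the shift.

I would be comfortable concluding that tryptophan thermally stabilises both the 11-mers and the 12-mers in a concentration-dependent way, consistent with binding to the folded rings. You can also say that the 12-mers tested show the larger rise in apparent melting temperature under these conditions, about 10°C against 5°C at 100 µM total tryptophan. That answers your question as planned. Only a further claim that the 12-mers bind more tightly would need a direct measurement, such as titration calorimetry.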